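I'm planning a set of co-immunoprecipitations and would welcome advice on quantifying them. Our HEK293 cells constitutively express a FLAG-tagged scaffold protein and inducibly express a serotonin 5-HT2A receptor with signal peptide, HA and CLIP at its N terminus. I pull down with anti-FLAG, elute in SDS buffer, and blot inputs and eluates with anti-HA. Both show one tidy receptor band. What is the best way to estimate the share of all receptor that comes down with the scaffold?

Keep the FLAG pull-down, but detect the receptor with an anti-SNAP antiserum that cross-reacts with CLIP. HA in that position can go undetected on mature, N-glycosylated receptor even after SDS treatment. Your tidy band might represent a small immature pool, leaving most receptor uncounted in both input and eluate.

1. Run inputs from parental, uninduced and induced cells, plus cells kept in about 6 µM tunicamycin throughout induction. Heat samples at 60–65 °C in reducing buffer.
2. Identify the mature band as the slower species that tunicamycin replaces with a faster one. Use the anti-SNAP/CLIP blot, since an antibody that never sees a band cannot show it disappearing.
3. Add the background-subtracted mature and immature signals in each input and eluate. Use cells lacking the FLAG scaffold to assess nonspecific recovery.
4. Divide each sum by the fraction of that sample loaded, then divide the eluate value by the input value. Repeat for each form separately to see which the scaffold prefers.

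It isn't established how many constructs or HA antibodies behave this way. Probe duplicate inputs with both antibodies before trusting your earlier blots.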